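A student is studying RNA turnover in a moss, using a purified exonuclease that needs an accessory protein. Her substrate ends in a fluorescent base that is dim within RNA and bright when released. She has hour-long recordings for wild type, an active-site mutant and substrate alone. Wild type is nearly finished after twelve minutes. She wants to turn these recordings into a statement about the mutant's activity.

Fluorescence sums intact and released reporter, so at conversion x, F = (1 − x)F_RNA + xF_free. Equimolar standards therefore give x = (F − F_RNA)/(F_free − F_RNA), with enzyme-free substrate defining zero.

Assuming first-order release, x = 1 − exp(−kt). Wild type reaches 95% at time T, so k ≈ 3/T. A mutant with relative rate r follows x = 1 − exp(−3rt/T). At 5T, her full hour, a hypothetical twentyfold defect yields about half conversion. She should therefore compare early linear slopes per unit enzyme. A penultimate reporter would add an excision and a lag.

Contaminating RNase also contributes to k, but should not need the accessory protein. She should purify the subunits separately and assay each alone, mutant included, then together at matched concentrations. Activity only on mixing supports intrinsic catalysis without excluding wild-type carryover. Comparable activity alone suggests contamination.

Nothing here fixes r at zero. Even for SARS-CoV-2 nsp14 D90A/E92A, labs disagree about residual activity. She should check her preparation by gel or FRET and report whether activity was detected, with conditions and detection limit.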